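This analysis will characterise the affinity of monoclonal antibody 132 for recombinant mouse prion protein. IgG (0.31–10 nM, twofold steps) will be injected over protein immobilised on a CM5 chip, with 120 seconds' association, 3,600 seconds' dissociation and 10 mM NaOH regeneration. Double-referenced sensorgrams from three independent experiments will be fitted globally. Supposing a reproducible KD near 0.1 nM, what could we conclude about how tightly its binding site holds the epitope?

Each IgG has two binding sites, and the prion protein is immobilised on flexible dextran, where both arms can engage neighbouring molecules. When one arm releases, the other holds the antibody in place for rebinding. This can slow dissociation by orders of magnitude, and neither double referencing, global fitting nor replication removes the effect. Measuring a single site requires injecting monomeric Fab, or capturing the IgG and injecting monomeric prion protein.

We will therefore report 0.1 nM as the apparent affinity, or avidity, of whole IgG on this surface. It does not establish how tightly one site holds the epitope, which could be far more weakly.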